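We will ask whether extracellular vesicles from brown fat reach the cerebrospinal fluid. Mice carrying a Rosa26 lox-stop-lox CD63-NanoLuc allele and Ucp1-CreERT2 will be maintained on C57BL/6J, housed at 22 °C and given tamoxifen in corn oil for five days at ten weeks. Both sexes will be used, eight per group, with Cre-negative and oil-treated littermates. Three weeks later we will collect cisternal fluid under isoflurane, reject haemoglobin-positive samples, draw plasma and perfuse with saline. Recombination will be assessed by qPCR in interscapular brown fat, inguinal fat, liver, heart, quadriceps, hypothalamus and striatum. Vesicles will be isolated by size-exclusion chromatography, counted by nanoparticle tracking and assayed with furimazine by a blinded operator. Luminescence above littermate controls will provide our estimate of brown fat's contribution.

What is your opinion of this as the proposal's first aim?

NanoLuc will report vesicles from any cell that has recombined the allele, so the aim depends on brown fat being the only meaningful source.

Several risks are reasonably covered. Cre-negative littermates reveal stop-cassette leakage and substrate background, while oil-treated animals reveal tamoxifen-independent recombination. Haemoglobin screening limits blood contamination, and paired plasma helps you judge what trace carryover could contribute. Size exclusion should remove most free luciferase. Tamoxifen can promote browning of white fat, and 22 °C is mildly cold for mice, but your inguinal samples should expose substantial beige-cell labelling. Isoflurane can affect barrier permeability, although a brief collection seems unlikely to dominate the result.

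The serious concern is where else tamoxifen activates Cre. It enters the brain readily, and Ucp1 drivers cannot be assumed to be confined to fat. Your hypothalamus and striatum samples address some neural expression, but omit the choroid plexus, which is a plausible site of Ucp1 driver activity and secretes vesicles directly into cerebrospinal fluid. Even brief, weak Cre expression there would switch on Rosa26 permanently. A few labelled epithelial cells could then outweigh the small fraction of brown fat vesicles that survives circulation and crosses a barrier.

That signal would depend on both Cre and tamoxifen, elute with vesicles and appear in blood-free samples. It would therefore pass all your controls while the sampled brain regions looked clean. An adult-induced driver avoids developmental labelling, but would not prevent this.

I would keep the aim, with two changes. First, before the main cohort, examine the choroid plexus and ventricular lining of induced mice for recombination and reporter expression, using sections to detect rare cells. Second, if they are labelled, replace the driver with locally delivered, adipocyte-restricted Cre in interscapular fat, verified to spare those tissues. I am unsure whether your particular line recombines there, but confident that, until this is excluded, attributing the excess luminescence to brown fat risks mistaking local secretion for transport.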